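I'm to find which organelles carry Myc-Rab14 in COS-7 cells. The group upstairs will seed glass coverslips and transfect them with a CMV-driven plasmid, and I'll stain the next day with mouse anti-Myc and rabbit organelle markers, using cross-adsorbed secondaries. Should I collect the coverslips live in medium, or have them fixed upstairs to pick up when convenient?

Antibody cross-reaction needn't trouble me, with two host species and cross-adsorbed secondaries. What gives me pause is that I'm overproducing a protein that has both a bound and a free state, and my label sees both. Surplus free molecules can outshine the bound ones, and fixation crosslinks them in place, beyond the reach of later washes. Here, cytosolic Rab14 could drown out its membrane signal, and I'd leave a real compartment off my list.

That can happen to overexpressed Rab12 in HeLa cells: with either end tagged, its Golgi pool stays hidden unless the cytosol is released before fixation. Labs report mixed results, and for Rab14 it's only a suspicion, but I need unfixed cells to test it.

So I'll collect them live. After two washes in cold acetate buffer, they'll get 40 µg/mL digitonin for 5 minutes on ice, a rinse, 5 minutes in fivefold buffer and another rinse. Only then will I fix. Untransfected cells should stay dark, soluble GFP should wash out of a control coverslip, and the markers should keep their shapes. I'll also fix one set directly, to see whether extraction uncovers anything.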